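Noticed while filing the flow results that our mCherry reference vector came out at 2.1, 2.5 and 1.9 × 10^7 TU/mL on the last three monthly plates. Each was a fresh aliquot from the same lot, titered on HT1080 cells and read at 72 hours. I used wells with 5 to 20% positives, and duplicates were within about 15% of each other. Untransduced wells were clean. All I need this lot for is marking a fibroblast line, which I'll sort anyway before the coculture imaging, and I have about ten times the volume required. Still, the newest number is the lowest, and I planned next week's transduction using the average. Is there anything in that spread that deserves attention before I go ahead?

No, that spread is normal, and you can go ahead using the average of about 2.2 × 10^7 TU/mL. The three results vary by about 14%, similar to your duplicates and tight for a flow titer repeated across months. They went up and then down, so the newest being lowest doesn't suggest decay. Even if 1.9 were the true value, your MOI would be only about 12% below plan.

Your fibroblasts may well differ from HT1080 in permissiveness by more than that. With so much spare vector, you could add a well at three times the planned dose and sort whichever gives plenty of healthy, comfortably bright cells. Allow at least 72 hours for mCherry to develop, and keep some untransduced fibroblasts to set the gate.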